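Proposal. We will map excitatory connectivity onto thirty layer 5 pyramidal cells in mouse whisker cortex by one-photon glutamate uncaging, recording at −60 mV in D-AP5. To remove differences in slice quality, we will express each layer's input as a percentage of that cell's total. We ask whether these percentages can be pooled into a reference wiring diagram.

Review. Percentages cancel only errors that scale every source equally. A stimulus that also engages a fast local restraint is unlikely to meet that condition, because restraint varies from place to place.

Here, parvalbumin (PV) interneurons fire first and probably block some presynaptic spikes. Layer 4 input appears to be underestimated more than layer 2/3 input, so pooling would preserve a distorted diagram.

Please recover the hidden input before normalizing. Avoid GABA-A blockers, which cause epileptiform activity, and silence PV cells transiently with Cre-dependent eNpHR3.0, injected into PV-Cre mice 2–4 weeks beforehand. Confirm expression throughout the grid and loss of evoked spikes in labeled cells. Map every neuron with and without 593 nm light spanning 7 ms before to 60 ms after each flash. Compute percentages from the silenced maps, and publish each layer's silenced-to-control ratio alongside them.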